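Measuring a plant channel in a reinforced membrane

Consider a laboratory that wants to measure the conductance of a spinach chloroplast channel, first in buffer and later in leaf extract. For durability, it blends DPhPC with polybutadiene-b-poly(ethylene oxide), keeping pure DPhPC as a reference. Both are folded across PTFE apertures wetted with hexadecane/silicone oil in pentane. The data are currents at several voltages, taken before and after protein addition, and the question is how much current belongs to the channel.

The recorded current comes from ions passing through channels and through any defects in the membrane or its rim. That rim consists largely of pretreatment oil left after the pentane evaporates, so the oil is part of the seal. Pure DPhPC seals with hexadecane or hexadecane/silicone oil. The hybrid is reported to seal with the former but leak with the latter. A quiet lipid reference therefore cannot vouch for a hybrid prepared in the same way.

The choice of oil matters most in the following procedure.

1. Assemble a chamber and film that carry no silicone residue.
2. For both compositions, apply a drop of 4% v/v hexadecane in pentane to the aperture and let it dry for about two minutes.
3. Add buffer, followed by the 1:1 lipid/polymer blend at 5 mg/mL in pentane, or lipid alone for the reference. Lower and raise the buffer past the aperture, then wait five to ten minutes.
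4. With no protein present, measure steady currents and calculate G = [I(V) − I(0)]/V. A working target is below 0.1 nS. Measure capacitance too, since an oil plug also insulates well.
5. If a hybrid leaks, investigate the oil first. Refolding leaves the same oil in place. Prepare several independent membranes of each composition with each pretreatment, using 1:1 hexadecane/silicone oil at 2% in pentane as the alternative. Excess conductance restricted to hybrids with silicone oil points to incompatibility.
6. Add the channel to sealed membranes and measure its conductance in each composition. Hybrids can favor a smaller form of a pore that has several oligomeric sizes.

The evidence for the oil effect is qualitative, and its mechanism is unknown. It covers one copolymer with blocks of about 650 and 350 g/mol, apertures near 100 µm and 150 mM NaCl. Carry out step 5 before assuming that it applies to another polymer, blend ratio or buffer.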